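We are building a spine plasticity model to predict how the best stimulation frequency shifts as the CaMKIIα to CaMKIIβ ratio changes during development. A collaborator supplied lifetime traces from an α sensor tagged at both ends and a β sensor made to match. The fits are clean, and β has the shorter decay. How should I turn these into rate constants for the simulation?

A quick conversion could predict that β-rich spines need faster stimulation merely because the β sensor is badly assembled. Terminal tags tolerated by α appear to disrupt β holoenzymes, which should weaken the phosphorylation between neighbours that sustains activity. Every simulated age would inherit that error.

Before fixing rates, ask your collaborator to run both sensors and singly tagged references through fluorescence-detection size-exclusion chromatography on Superose 6. Excess late-eluting material, with intact protein on a denaturing gel, indicates deficient assembly. Fluorescence correlation spectroscopy provides a cross-check. Request mutant recordings too: blocking calmodulin binding should remove the signal, and removing the autophosphorylation site should speed decay.

If assembly fails, have the linkers or tag positions revised, and obtain new sizing and traces. Then use k = 1/τ for each decay time τ, treating k as an effective rate.

The defect's effect in neurons is inferred from lysate, so β might really be faster. For now, simulate both the measured rates and equal rates, and mark predictions that differ as unresolved.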